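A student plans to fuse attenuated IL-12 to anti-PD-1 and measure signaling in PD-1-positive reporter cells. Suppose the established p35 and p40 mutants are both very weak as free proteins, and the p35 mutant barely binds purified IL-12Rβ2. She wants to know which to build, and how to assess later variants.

1. Which mutant should she build?

She should build the p40 mutant, which binds cells poorly and becomes much more potent with targeting on these reporters. The p35 mutant gains essentially nothing.

2. What does the purified chain miss?

The p35 mutant still binds intact cells, which is probably why anchoring adds so little.

3. How should she approach later variants?

She should first try those that bind cells poorly yet still signal. That order guarantees nothing, so she should titrate each targeted fusion against a matched untargeted one and choose by the potency gained.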